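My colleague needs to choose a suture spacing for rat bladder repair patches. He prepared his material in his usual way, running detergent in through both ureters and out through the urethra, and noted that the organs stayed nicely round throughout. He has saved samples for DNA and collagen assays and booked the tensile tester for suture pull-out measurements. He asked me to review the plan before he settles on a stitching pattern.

Remake the patches from bladders with the apex cut off, and test sutures on those. Keep the ureteral inlets, but make the opening wide enough that fluid never accumulates. The round shape means these organs were filling, which tends to thin the wall and roughly halve its collagen while leaving more DNA behind. A spacing chosen from them could reflect avoidable processing damage. Free drainage preserves much more matrix, and a patch has no need of a closed dome. Verify collagen, thickness and cell removal against native bladder before using the tester.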